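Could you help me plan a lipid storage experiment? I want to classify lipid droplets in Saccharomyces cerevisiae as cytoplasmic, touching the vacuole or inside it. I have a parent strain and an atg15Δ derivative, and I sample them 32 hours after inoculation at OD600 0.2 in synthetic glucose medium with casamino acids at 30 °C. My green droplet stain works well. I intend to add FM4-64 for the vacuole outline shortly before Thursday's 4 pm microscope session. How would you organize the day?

Start the red stain hours ahead, and run a pilot before Thursday. Your cultures should be in early stationary phase, when FM4-64 needs a chase of about 3 hours to outline wild-type vacuoles, compared with half an hour in growing cells. The atg15Δ strain is slower again and often still has dye at the surface and in puncta after 3 hours. A droplet beside one of those puncta could be wrongly classed as touching the vacuole, particularly in the mutant.

1. Check on your growth curves that both strains are levelling off at 32 hours.
2. Clear the cells from part of each culture, and use that spent medium for its staining, washes and chase. This is a precaution, since fresh medium can inhibit internalization of vacuolar membrane proteins.
3. Apply 2 µM FM4-64 for 5 minutes, wash, and incubate at 30 °C.
4. In the pilot, examine the parent at 3 hours and the mutant at 3, 4 and 5 hours. Count cells with a clear rim matching the vacuole in transmitted light, and cells with surface or punctate dye. Adopt the earliest dependable time for each strain.
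5. On Thursday, count back from 4 pm. Pulse the parent just before 1 pm. If the mutant needs 5 hours, pulse it just before 11 am, alongside a second parent sample to control for the longer chase. Every sample will then be 32 hours old at imaging.
6. If the mutant never labels cleanly, define its vacuoles by transmitted light or an independent marker, and report the fraction incompletely stained. Check any protein marker first, because many vacuolar membrane proteins move into the lumen at this age.

These timings rest on limited, qualitative evidence, and extra hours are not guaranteed to clean up the mutant. Let your pilot decide whether you can classify droplets from the red outline.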